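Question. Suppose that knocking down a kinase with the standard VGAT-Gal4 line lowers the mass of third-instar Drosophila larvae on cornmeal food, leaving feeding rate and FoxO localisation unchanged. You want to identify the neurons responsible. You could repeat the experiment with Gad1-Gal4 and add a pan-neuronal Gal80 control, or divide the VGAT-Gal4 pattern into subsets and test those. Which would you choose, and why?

Model answer. The first option trusts a marker to select one kind of cell. A marker's reputation rests on the cases originally surveyed, and anything else it selects is silently added to the intended group. A water test for Legionella pneumophila illustrates this: other bacteria can turn its wells positive, creating a false hot spot.

Here the additional group is known. VGAT-Gal4 labels the larval insulin-producing cells (IPCs), which regulate growth. Gad1-Gal4 omits them, and each driver overlaps only partly with GABA staining. A second small larva could therefore reflect different neurons while seeming to confirm a GABAergic requirement. Pan-neuronal Gal80 would not help, since IPCs are neurons too.

I would divide the pattern, starting with IPCs. Normal FoxO does not clear them, as they appear to have insulin-independent effects on size. I would stain reporter brains for Ilp2 and GABA, test the kinase with Ilp2-Gal4, and combine VGAT-Gal4 and the RNAi with Ilp2-LexA and LexAop-Gal80. If IPCs account for everything, this should restore mass to that of matched, same-sex controls. Before interpreting partial rescue as a second site, I would verify that kinase staining returns in the IPCs.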